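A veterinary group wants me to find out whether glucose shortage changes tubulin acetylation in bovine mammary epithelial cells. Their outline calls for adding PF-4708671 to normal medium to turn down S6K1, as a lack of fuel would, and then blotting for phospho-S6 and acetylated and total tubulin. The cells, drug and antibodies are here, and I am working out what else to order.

Turning down S6K1 doesn't guarantee a starvation response, or leave its non-catalytic roles assuredly intact. Unstressed PC3 cells on this drug show more phospho-Thr389 and less acetylated tubulin, and sulforaphane-stressed mouse fibroblasts show the reverse, with phospho-S6 down in both. Neither tells me what glucose-starved bovine cells will do. Before accepting the shortcut, I'd blot drug and starvation samples together, each against its control, and refuse it if acetylation diverged while phospho-S6 fell in both. I'm ordering glucose-free medium so that I can try the real stress first.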